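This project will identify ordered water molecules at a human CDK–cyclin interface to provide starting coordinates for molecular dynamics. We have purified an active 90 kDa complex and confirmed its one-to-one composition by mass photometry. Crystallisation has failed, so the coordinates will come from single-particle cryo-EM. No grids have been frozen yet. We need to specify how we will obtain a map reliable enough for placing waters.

Water placement requires sharp density in every direction. Complexes of this family can adopt one dominant orientation in plain buffer, stretching small peaks even when the overall resolution looks respectable. More movies of that view cannot fill the gap, and a 30° tilt samples only half of Fourier space. We will therefore address orientation during freezing.

The first grids will carry 0.4 mg/mL complex with or without 200 µM of the 21-residue, lysine-rich additive peptide that resembles the start of cyclin B1. Its benefit is not established across targets, so each condition will receive a screen of at least 500 movies with live 2D classification and 3D refinement.

We will compare angular plots and directional resolution, proceeding only when views are widely distributed and density is free of streaks. Full acquisition will use 300 kV, roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Approaching 2.3 Å may take tens of thousands of movies.

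Unassigned peaks will be assessed as possible peptide before any are passed to the simulations as water.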